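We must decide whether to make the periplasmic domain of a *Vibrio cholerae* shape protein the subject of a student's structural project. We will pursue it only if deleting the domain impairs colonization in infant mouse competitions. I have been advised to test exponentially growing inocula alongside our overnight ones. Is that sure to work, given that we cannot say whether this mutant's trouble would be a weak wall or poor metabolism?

Yes, the comparison will show whether overnight dosing is hiding a defect, and you need not know the mechanism. In these mice, a *V. cholerae* shape mutant can be nearly as fit as wild type from overnight culture but about 50-fold less competitive from growing culture. Early death of fragile cells is one possible reason, and stationary-phase protection of a metabolically weak strain is another. The design works under both. It does not promise that your particular deletion has a defect to find.

Grow the deletion strain and lacZ-negative wild type separately in LB at 37°C. Make equal mixtures from cells at OD600 0.2 to 0.3, diluted 1:100, and from overnight cells, diluted 1:1,000. Plate each mixture, then gavage 50 μl per mouse into its own group. After 24 hours, divide the intestinal mutant-to-wild-type ratios by the corresponding inputs, take geometric means and apply a Mann-Whitney U test between phases.

Assign the project after both groups are counted, and accept a clear deficit from growing cells alone as meeting your criterion.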